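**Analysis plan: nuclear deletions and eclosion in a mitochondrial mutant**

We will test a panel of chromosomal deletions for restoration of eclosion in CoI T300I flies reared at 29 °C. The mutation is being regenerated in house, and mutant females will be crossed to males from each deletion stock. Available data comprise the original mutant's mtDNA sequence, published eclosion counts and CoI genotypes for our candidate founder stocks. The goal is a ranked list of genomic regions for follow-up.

Eclosion indicates rescue only if the starting line fails to eclose. That failure requires leucine 109 in mitochondrial CoIII, which is harmless alone. With the proline found in most surveyed stocks, nearly every deletion could appear to rescue against the published baseline. We will therefore sequence candidate founders' mtDNA coding regions and take mothers from the closest leucine-bearing match to the original mutant. Screening begins once both sites are confirmed homoplasmic and a pilot reproduces the eclosion block. Deletions will be ranked against concurrent mutant siblings lacking them. Any proline line will be remade before screening.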